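Stress granule assays are meant to identify what helps cells gather RNA and protein into clusters. In prostate cancer cells given an androgen receptor blocker, receptor knockdown slows this gathering under mild stress. At customary stress doses the lag vanishes, probably because such force bypasses the need for help.

Imaging protein delivery to yeast peroxisomes has a comparable blind spot. The cells hold far more carrier than they need, so a transport mutant can look normal until the carrier supply is reduced. Generous conditions conceal a real contribution in both assays.

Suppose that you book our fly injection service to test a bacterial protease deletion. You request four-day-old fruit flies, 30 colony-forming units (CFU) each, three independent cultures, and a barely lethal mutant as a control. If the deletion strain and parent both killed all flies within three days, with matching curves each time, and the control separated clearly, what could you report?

Thirty cells sounds gentle, but a dose that leaves no survivors may be as excessive as the strong stress or the spare carrier. A slightly weakened bacterium probably still outstrips the fly's defenses, so a useful protease would look unnecessary. Replicates would repeat that bias, and the control establishes only that a drastic loss is visible.

Report "no difference was detected at this dose." A strain that matches its parent at 30 CFU can kill later and less often at 10, so calling the gene dispensable requires a test just below full lethality. Ask us to find the dose at which the parent kills 90–95%, starting near 10 CFU. Book that dose and a threefold higher one, with over 50 flies per group, plate counts for every strain, and four days of scoring.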